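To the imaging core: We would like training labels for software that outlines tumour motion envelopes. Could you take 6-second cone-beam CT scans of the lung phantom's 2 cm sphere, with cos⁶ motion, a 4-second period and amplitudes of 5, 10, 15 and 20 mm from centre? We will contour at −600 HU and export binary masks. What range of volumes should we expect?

Reply: Your labels depend on one short acquisition recording a path that is occupied very unevenly. An image assembled from many views represents a position well only if enough of those views catch the object there. Places visited briefly become faint smears.

Your sphere lingers at exhale and hurries through inhale. Its swept volumes are about 7, 10, 14 and 17 cc, but the longer paths will be largely uncontourable, so your software would learn that large motion means a small envelope.

The loss is abrupt. At 5 and 10 mm, expect roughly 6–10 cc, matching a 4DCT maximum intensity projection (MIP). At both 15 and 20 mm, expect about 5 cc, which is only 1.2 times the stationary sphere and 40% of the MIP or less. Please add a 4DCT at each setting and draw the labels from its MIP. We can confirm the two larger envelopes with 60-second scans, which should agree with the MIP within 1 cc.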